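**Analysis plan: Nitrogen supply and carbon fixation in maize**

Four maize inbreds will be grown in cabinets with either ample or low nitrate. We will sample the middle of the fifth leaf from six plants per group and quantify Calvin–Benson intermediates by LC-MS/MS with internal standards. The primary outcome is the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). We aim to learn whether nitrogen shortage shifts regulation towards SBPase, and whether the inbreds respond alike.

**1. Measure the share of SBP that labels in every inbred at both nitrate levels.** In maize, the bulk of this peak can stay unlabelled in ¹³CO₂, raising the apparent ratio severalfold. Internal standards cannot detect the cause, whether it is a separate pool or an analytically identical compound. Variation with genotype and nutrition is untested, so we will not share correction factors between groups.

Leaves will receive humidified air containing ¹³CO₂ at ambient concentration, at cabinet light and temperature. We will freeze-clamp them without shading at intervals from ten seconds to sixty minutes and collect unlabelled controls.

**2. Calculate enrichment.** All isotopologues of each intermediate will be measured and corrected for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number, seven for SBP and S7P.

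**3. Apply decision rules.** If SBP plateaus with the other intermediates, its total will stand. If it stays largely unlabelled while S7P labels strongly, we will correct it. If all compounds label weakly, we will check gas supply and photosynthesis first.

**4. Correct the primary outcome.** Active fractions will be estimated as f ≈ 1 − m₀ at the plateau and checked against E divided by the enrichment of well-labelled intermediates. We will publish both the raw ratio and (SBP × f_SBP)/(S7P × f_S7P). This reasoned approximation assumes complete turnover of the active pool and no labelling of the remainder. Ratios from groups lacking labelling data will be marked unvalidated.

**5. Test robustness.** Profiles harvested under comparably limiting light will be analysed with and without SBP, and conclusions must hold both ways. Because nitrogen changes leaf composition, we will compare normalisation by fresh weight, chlorophyll, protein and carbon share (amount times carbon number, divided by the sum of those products). None of these repairs the ratio.

**6. Limit the claim.** A corrected shift will suggest an altered enzyme balance. Demonstrating flux control would require changing SBPase activity and measuring assimilation.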